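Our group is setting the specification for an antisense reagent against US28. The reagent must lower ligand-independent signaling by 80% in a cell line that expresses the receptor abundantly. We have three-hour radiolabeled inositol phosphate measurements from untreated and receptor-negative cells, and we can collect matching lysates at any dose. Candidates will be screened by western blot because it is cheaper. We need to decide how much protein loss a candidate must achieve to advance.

The threshold follows from how receptor protein gives rise to counts. Requiring 80% protein loss assumes that every receptor adds equally to the signal, whereas abundant US28 behaves as though much of it were held in reserve.

1. Counts depend on labeling, so divide inositol phosphate counts by total incorporated label. Call the result Y.

2. Cells produce some inositol phosphate without US28. Measure this background, B, in receptor-negative cells, since knocked-down cells may still signal. The remaining activity is S = (Y treated − B)/(Y untreated − B).

3. Let R be the fraction of protein remaining. If G protein, phospholipase C, or labeled substrate becomes limiting, output approaches a plateau, M. Approximate this as Y − B = MR/(R + K), where K is the expression giving half the plateau. This mechanism is plausible but not established.

4. Untreated cells have R = 1, so their net output is M/(1 + K). Dividing by this cancels M and gives S = R(1 + K)/(R + K).

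5. For planning, a tenfold drop in US28 leaves about half the signal, which puts K near 0.1. An 80% protein loss then gives S = 0.22/0.30, or about 0.73. Such a reagent would remove only about a quarter of the activity.

6. To find the required expression, rearrange SR + SK = R(1 + K) into R = SK/(1 + K − S).

7. Insert the target, S = 0.2. Then R = 0.02/0.9, or about 0.02.

The provisional specification is therefore about 98% protein loss.

This value of K has a narrow evidential basis, and the formula may understate signaling at very low expression. Fit your own dose series, quantify faint bands against diluted lysate, and inspect the low end carefully. If the threshold lies below the blot's detection limit, advance candidates on measured signaling, because a blank lane can conceal a strongly active receptor population.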